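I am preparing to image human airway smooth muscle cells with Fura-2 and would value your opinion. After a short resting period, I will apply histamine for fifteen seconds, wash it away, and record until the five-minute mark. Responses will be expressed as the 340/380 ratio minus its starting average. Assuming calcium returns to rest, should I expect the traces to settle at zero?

Only if the resting ratio holds still for five minutes. In cultured rat oviduct ciliated cells it can drift without stimulation, as the 340 and 380 nm signals can decline at unequal rates. For your muscle cells, that is a risk to check. With downward drift, expect lower peaks, apparently quicker recovery and a finish below zero. With upward drift, expect higher peaks and a lingering tail.

Run five minutes without histamine at your working illumination, and view both channels and the ratio before and after subtracting background. If the subtracted ratio barely moves compared with your weakest response, keep your planned analysis.

If it moves appreciably, the first thing to try is fitting D(t) = a·exp(−bt) to the whole-field ratio over at least 10 seconds of pre-histamine frames, and no later ones. Fit the matching window in the histamine-free run too. When that curve predicts the remainder, try R(t)·D(0)/D(t) on your ratios R and confirm that nonresponders stay level. When it misses, leave extrapolation aside and find the source before interpreting the tails.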